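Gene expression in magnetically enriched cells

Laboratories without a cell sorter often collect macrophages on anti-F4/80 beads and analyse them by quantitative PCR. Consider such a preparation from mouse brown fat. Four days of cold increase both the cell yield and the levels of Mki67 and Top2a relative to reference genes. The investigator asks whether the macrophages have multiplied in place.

The beads also capture monocyte-derived dendritic cells, which bear F4/80 and become more plentiful in the cold. A pooled lysate cannot show whose transcripts rose, and dendritic cells are the likelier source, although this awaits confirmation by flow cytometry. Run an aliquot on an analyser, setting eosinophils and monocytes aside. Compare warm and cold Ki67 within CD64+MerTK+ macrophages, then within the other cells that express CD11c and MHCII. Only a rise in the first group supports macrophage division. Until then, attribute both yield and transcripts to F4/80+ myeloid cells.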